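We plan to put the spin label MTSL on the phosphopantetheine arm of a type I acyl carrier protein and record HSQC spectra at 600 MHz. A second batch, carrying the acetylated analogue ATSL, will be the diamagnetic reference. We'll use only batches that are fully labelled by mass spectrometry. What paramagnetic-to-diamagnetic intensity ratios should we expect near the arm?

Incomplete labelling is the usual worry, but your mass check covers that.

I would look instead at your use of one labelled molecule to represent another. Any attachment can make or break contacts, so a baseline may be disturbed before the experiment begins. In the parasite Toxoplasma, a fluorescent degradation tag on a kinase can impair gliding, probably through its bulk, so that destroying the kinase then seems to do nothing.

Your baseline is the ATSL batch. Ratios near the arm should be low, but if a reference peak splits and you measure one component, they could come out roughly twice too high, making distances too long.

Such splitting is known from only one carrier protein, but it affects the most informative peaks, even with a single mass. ATSL restricts the arm and creates two long-lived states, probably by docking on the surface. So make your reference from the MTSL sample itself. Finish the paramagnetic measurements, add fivefold excess ascorbic acid, and leave it for two hours at 25 °C. Recheck the pH, and record again once the bleached peaks have returned and stopped growing.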